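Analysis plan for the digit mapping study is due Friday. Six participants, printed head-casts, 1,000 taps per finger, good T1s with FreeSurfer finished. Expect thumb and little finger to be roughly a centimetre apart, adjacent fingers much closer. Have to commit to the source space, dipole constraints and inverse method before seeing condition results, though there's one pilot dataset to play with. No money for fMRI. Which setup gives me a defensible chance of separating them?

I'd use each person's native white surface, with dipoles fixed along white-to-pial link vectors, and a Bayesian single-patch fit per finger, since the early response is focal. Keep full resolution, about 1 mm, within contralateral areas 3b and 1 plus a 1 cm margin. Scan patches of about 3 mm FWHM using a single-shell head model. Thumb versus little finger is realistic, but adjacent fingers should be secondary.

The fine mesh is for sampling location, as finer white-surface normals alone are unlikely to improve fit. Links change orientations more and may follow cortical columns better. Compute them as pial minus white position, scaled to unit length, preserving FreeSurfer's vertex pairing through any decimation.

Fit a 15 to 20 ms window on the rise of the first clear peak, usually 40 to 60 ms after contact, chosen from all fingers pooled. Make the primary outcome signed separation along the central sulcus, predicting the little finger medial and superior. Test within participants by permuting finger labels, with bootstrap confidence intervals, because six people give little group power.

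Use the pilot to compare links with ordinary normals on free energy and split-half localisation error, since better fit doesn't guarantee better separation. Also simulate sources 0, 3, 5 and 10 mm apart in real noise, adding 1 to 2 mm of coregistration error. If fits jump between sulcal walls, commit instead to a freely oriented single dipole. Minimum norm blurs too much to be my first choice.

Prespecify cross-validated Mahalanobis distance between sensor patterns as the fallback, which can distinguish fingers without establishing their locations. If you haven't recorded yet, interleave fingers within every run so that repositioning cannot mimic somatotopy.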